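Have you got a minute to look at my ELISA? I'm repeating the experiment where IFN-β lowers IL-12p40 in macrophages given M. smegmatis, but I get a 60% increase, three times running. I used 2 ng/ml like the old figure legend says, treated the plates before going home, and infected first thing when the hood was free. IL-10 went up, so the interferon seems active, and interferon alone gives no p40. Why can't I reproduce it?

My best bet is timing. You're giving the cells an overnight pretreatment, and the original may have added IFN-β with the bacteria or shortly before. In mouse macrophages given M. tuberculosis, interferon added at infection suppresses p40, largely through IL-10, whereas adding it 8 to 12 hours earlier raises p40, possibly by priming the cells. M. smegmatis may well behave the same way, but that needs checking. IL-10 rises on either schedule, so your increase suggests that the interferon is active, but doesn't mean that p40 should fall.

These are the causes I'd consider, in order.

1. The schedule differs. Check the original notebook for when interferon went in and whether it stayed. If you wash or change medium around infection, add it back.
2. The effective dose differs. Activity per nanogram varies between preparations, so compare U/ml for the old and current lots, and use a fresh aliquot.
3. The cells or infection differ. M-CSF versus GM-CSF, MOI and bacterial clumping all affect p40. Match the original conditions and use a well-dispersed, log-phase culture.
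4. The readout is skewed. A consistent increase makes an ELISA fault less likely, but rerun saved supernatants at two dilutions on one plate to check that they agree and sit within the standard curve.

The quickest test is one plate from one batch of cells, with 2 ng/ml added 16 hours before, 2 hours before or at infection. Infect everything together, with untreated, bacteria-only and interferon-only controls, and give all wells the same medium changes. Include 0.2 and 20 ng/ml at infection to cover dose. Collect at the original time point, or 24 hours if it isn't recorded, and measure p40 and IL-10.

If simultaneous addition suppresses and overnight treatment enhances, you have your explanation, and you can do everything in your morning hood slot. If only another dose suppresses, it's potency. If nothing does, add 10 ng/ml IL-10 to check that p40 can be suppressed in these cells, then try the original cell and bacterial stocks.

Keep your three runs, since they may show a real effect of pretreatment, though more p40 needn't mean more bioactive IL-12p70.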